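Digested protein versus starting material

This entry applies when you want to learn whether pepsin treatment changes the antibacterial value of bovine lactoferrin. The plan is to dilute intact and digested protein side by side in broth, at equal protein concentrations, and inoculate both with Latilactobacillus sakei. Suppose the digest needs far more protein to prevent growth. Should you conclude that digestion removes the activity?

Check how the pepsin was stopped first. Heat-stopped digest is roughly twenty times less potent than pH-stopped digest against one L. sakei strain, and possibly others, so the usual 80 °C for 15 min can make digestion itself look harmful. With a pH stop, expect the digest to match intact lactoferrin rather than beat it.

Make a fresh digest and gradually add 1 M NaOH to pH 8.0, which inactivates pepsin. Leave it unheated, match salt and assay pH between samples, and judge the effect of digestion from this repeat comparison.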